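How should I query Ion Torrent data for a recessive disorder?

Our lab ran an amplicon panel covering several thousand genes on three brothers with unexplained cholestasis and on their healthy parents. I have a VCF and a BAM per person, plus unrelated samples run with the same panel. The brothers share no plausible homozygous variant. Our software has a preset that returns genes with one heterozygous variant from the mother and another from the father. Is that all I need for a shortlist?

That preset is useful for ranking, but don't let it decide what gets onto the shortlist. It removes the right gene whenever either carrier parent goes uncalled. With an independent miss probability m per parent, that happens to 1 − (1 − m)², or about 2m, of real pairs detected in the boys. Ion Torrent has particular trouble with homopolymer length, and a carrier may come out as homozygous reference, so an "allow missing genotypes" option is insufficient.

First, switch off inheritance filtering. Export every gene on the panel, liver-related or otherwise, in which all three brothers share two or more rare heterozygous coding or splice-region variants.

Next, mark each variant as paternal, maternal, both or unassigned. Review maternal-plus-paternal pairs first, but hold on to pairs with an unassigned member. Repeated new mutations in brothers are very improbable, which leaves an overlooked parental allele, mosaicism or a common artifact.

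Now comes the step that matters most. Load all five BAMs at each unassigned site, regardless of genotype quality. Compare depth, alternate read counts, strand balance and neighboring indels. If a parent's reads look like the sons', inheritance is supported. If that amplicon barely amplified, the origin is unresolved. If your unrelated samples show the same pattern, suspect the platform.

Drop a pair on inheritance only when the reads justify it, for example when a healthy parent plainly has both variants and the disease is fully penetrant. A lone database homozygote next to a repeat may itself be a miscall. Finish with Sanger sequencing of the family and RNA testing of possible splice variants.

Your list will be longer, with cis pairs and recurrent errors. It won't cover deletions, genes off the panel or alleles missed in the boys. Support for this approach is anecdotal, so tally convincing unassigned variants within and outside repeats, and make sure you can explain each gene the preset would remove.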